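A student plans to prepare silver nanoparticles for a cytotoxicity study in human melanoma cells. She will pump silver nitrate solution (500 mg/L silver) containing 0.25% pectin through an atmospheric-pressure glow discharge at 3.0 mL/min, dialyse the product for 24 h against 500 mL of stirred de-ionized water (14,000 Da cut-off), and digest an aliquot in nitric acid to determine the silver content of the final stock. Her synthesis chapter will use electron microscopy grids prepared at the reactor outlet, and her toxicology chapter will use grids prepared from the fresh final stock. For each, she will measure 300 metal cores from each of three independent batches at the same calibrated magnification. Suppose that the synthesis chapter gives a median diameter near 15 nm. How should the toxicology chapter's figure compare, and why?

I'll follow the silver from the outlet, where it is a mixture of pectin-coated metal particles and any ions that escaped reduction. My first question is whether dialysis sorts the particles by size. A 14,000 Da membrane has pores of roughly a few nanometres, so a population centred on 15 nm stays inside, along with most of its pectin. Some particles may stick to the bag, but the loss would have to be both large and size-selective to move the median.

Next I wonder whether the cores change during those 24 hours. Leftover ions could deposit on them, or oxygen could dissolve some metal. Because diameter follows the cube root of mass, growth from 15 to 18 nm needs about 70% more silver per particle, and shrinkage to 12 nm needs about half to dissolve. The plasma's strong reductants vanish almost immediately, pectin reduces silver slowly at room temperature without alkali, and dialysis is meanwhile withdrawing ions. Dissolution of coated particles in de-ionized water is also slow, so I expect only a small drift. Loose clustering would not matter, since she measures individual cores.

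Finally, I consider where the unreduced silver ends up. On an outlet grid it could dry down and form specks under the beam, but these would have to be counted in large numbers to shift the median, and specks appearing during imaging can be recognised and excluded. In the final stock, a single bath leaves some ions behind, and the acid digest counts them along with the metal. That makes her concentration a total silver value, but it does not alter the diameters.

I therefore expect the toxicology chapter's median also to be near 15 nm, within batch variation. Both chapters measure essentially the same metal cores, with dialysis mainly changing the solution around them.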